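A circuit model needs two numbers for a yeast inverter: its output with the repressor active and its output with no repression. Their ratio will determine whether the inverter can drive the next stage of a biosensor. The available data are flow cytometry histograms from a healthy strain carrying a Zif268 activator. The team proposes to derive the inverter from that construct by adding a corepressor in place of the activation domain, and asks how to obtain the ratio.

For a stable fluorescent protein, the steady signal is approximately F = B + p/μ, where B is autofluorescence, p is the production rate in fluorescence units and μ is the growth rate. The ratio of background-corrected signals therefore reports promoter repression only if both strains grow at similar rates. Above all, the repressor strain has to grow.

The activator data cannot guarantee that. Chance binding sites number about 2G/4^L for genome size G and site length L, which comes to some 90 for Zif268 in yeast. A corepressor at any one of them might turn off an essential gene. Zif268 joined to Tup1 or the Sin3 C-terminus can give nothing pickable, and moderate expression from a centromeric plasmid does not protect against this. TetR uses a 19-base operator and carries those same domains with normal colony growth. The inverter should therefore be based on TetR.

1. Assemble TetR, a linker bearing the SV40 nuclear localisation signal, and Tup1, in that order, under the HAC1 promoter.
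2. Put four tet operators into the TEF1 promoter driving the output.
3. Introduce the parts into the actual biosensor background. Check that colonies take the usual two or three days and that growth rates match the repressor-free control.
4. Measure F_on with the modified promoter and no repressor, since the operators themselves can alter output. Measure F_off with repressor, and B in nonfluorescent cells.
5. Calculate R = (F_on − B)/(F_off − B) from the medians. Expect a value of the order of a hundred or more.
6. Model the brighter minority separately. It may approach one cell in ten, perhaps because of plasmid loss.
7. Verify that 50 µM tetracycline restores output across the population.

The case against Zif268 rests on limited growth observations, without mapped binding sites. If the circuit requires a zinc finger, make both versions and establish that they grow before collecting model parameters.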